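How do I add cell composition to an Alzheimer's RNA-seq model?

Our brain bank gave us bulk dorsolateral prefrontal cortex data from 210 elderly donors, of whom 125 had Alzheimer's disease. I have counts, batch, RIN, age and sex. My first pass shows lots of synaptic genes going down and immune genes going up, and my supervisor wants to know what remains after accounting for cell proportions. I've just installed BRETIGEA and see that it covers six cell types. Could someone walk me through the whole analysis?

Start by testing which of the six types you can actually estimate, and expect to lose oligodendrocyte progenitors (OPCs). BRETIGEA will score them regardless, but their markers hardly vary together in this tissue.

1. For each type, correlate its top 100 markers with each other across donors and take the median Pearson coefficient. The choice of 100 is simply practical. OPCs usually sit near 0.1, while the rest run from about 0.4 for microglia to 0.7 or 0.8 for neurons. There is no validated pass mark.

2. Pick 50 genes at random from each type's top 500, or 25 from the top 250 for OPCs, and estimate composition. Repeat for 100 rounds and correlate the estimates between rounds. Discard types that look poor here and in step 1. Checking a score against its own markers is circular, and comparing the top 50 with the top 100 flatters stability. Do run this yourself, since the evidence for OPC instability rests on digital sorting with a smaller marker set.

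3. Estimate the surviving types using BRETIGEA's SVD scores. Alternatively, use the digital sorting algorithm, summarizing linear-scale marker expression by the median to limit outliers.

4. Using expression from which no covariates have been regressed, fit `~ diagnosis + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`. If your estimates add up to one, leave one type out as the reference.

5. Check that cases have modestly lower neuronal and higher microglial estimates. On a proportion scale, relative shifts of around a tenth or a fifth are plausible. They don't measure absolute cell loss.

6. Compare with your first pass, which probably overstated neuronal decreases and glial increases while masking changes in the opposite directions.

The adjusted hits won't tell you which cell type changed its expression. That takes further modeling, such as diagnosis-by-abundance interactions on the linear scale, and those findings need independent replication because most don't recur.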